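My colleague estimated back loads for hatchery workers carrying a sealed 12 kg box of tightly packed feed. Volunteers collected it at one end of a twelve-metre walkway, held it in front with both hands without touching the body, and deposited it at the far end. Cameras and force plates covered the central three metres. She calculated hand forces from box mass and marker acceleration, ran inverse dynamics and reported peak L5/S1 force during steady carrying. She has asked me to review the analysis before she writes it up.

Her approach suits these data, and she can proceed with it.

The thing to establish is whether anything besides the hands supported the box in the analysed frames. During pickup and placement, weight moves gradually between surface and hands, whereas a calculation from mass gives the hands all of it. The first and last quarters of a lift are therefore unreliable. Spinal peaks there may be overstated by up to about a quarter and shifted towards either end, which is why measuring them calls for instrumented handles.

Here, pickup and placement happened several metres outside the recorded area. The hands bore the full load throughout, and the carry was symmetric. The normal procedure applies:

1. Obtain box acceleration, a, from its filtered marker positions in laboratory coordinates.
2. Apply F = −(m/2)(a − g) to each hand, with m = 12 kg and g the downward gravity vector. At zero acceleration, this should give about 59 N downwards.
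3. Leave the box's mass out of the body model so that it is counted only once.
4. Run the model with the measured ground reactions, using frames in which all foot contacts are on the plates, and extract the L5/S1 peaks.
5. Inspect the vertical pelvis residual, the artificial force that balances the model. Its maximum should be below 5% of peak net external force, and its root-mean-square (RMS) below 5% of RMS net external force. Give the maximum priority, since RMS can pass despite a short spike.
6. Describe the results as resultant joint forces during steady carrying.

Laboratories have had mixed results with modelled hand forces, and step 5 lets her check the approach in her own setup. Provided that routine check passes, her peaks can stand as calculated, with no downward adjustment and no further data collection.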